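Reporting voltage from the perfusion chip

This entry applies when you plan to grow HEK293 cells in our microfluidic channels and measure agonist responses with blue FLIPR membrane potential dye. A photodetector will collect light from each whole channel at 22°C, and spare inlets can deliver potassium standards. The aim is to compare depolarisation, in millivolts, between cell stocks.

1. Perfuse 5 mM K⁺, then 20, 40, 80 and 120 mM, substituting for Na⁺. Match dye and quencher throughout so that dilution cannot mimic a response.
2. Divide each plateau by baseline to obtain F/F0, subtracting background first because it compresses ratios.
3. Fit ln(F/F0) against ln(K/5) above 10 mM, with a free intercept because cells stray from Nernst behaviour near rest. In some HEK cultures this matches voltage clamp to about 10%, whereas Goldman-Hodgkin-Katz with literature permeabilities misses a third to a half of the change. The match might reflect potassium's control of the potential, or measurement errors that cancel.
4. Compare each stock's slope, the apparent charge |z|, with 0.7, since potassium does not dominate in every HEK culture. Look for a straight line near 0.6–0.7. Suspect undersized responses at 1 or above, and possibly twofold or greater exaggeration far below 0.6. Either result, or curvature, requires electrical verification.
5. Calculate ΔV = (25.4 mV/|z|) × ln(F/F0). The benchmark comes from single-cell imaging, so confirm the first chip calibration by patch clamp, then compare the stocks that pass.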